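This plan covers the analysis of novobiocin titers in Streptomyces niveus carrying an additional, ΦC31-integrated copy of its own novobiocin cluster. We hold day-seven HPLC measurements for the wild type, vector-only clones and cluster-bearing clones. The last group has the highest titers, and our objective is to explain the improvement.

Because integration alters both cluster number and genomic context, attribution will await a further strain. We will delete the resident cluster, verify loss of novobiocin, and insert one confirmed copy at the ΦC31 site. Independent clones of all types will be fermented together. A single-copy titer equal to the two-copy titer will mean that relocation suffices. One remaining at the vector-only level will favor dosage, and an intermediate value will suggest both. Either extreme is possible, and the scant evidence differs among laboratories, so we will test this background directly.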